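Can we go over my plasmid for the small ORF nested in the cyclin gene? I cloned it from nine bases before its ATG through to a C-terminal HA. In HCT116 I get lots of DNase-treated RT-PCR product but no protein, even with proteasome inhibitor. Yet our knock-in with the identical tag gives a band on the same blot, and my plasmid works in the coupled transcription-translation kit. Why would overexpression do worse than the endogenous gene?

My first suspect is the native upstream sequence, which your knock-in keeps and your plasmid lacks. Without it, ribosomes can scan past an internal ORF's start despite its Kozak context. Lysates can translate such a construct anyway, so the kit doesn't rule this out. It isn't true of every ORF, so test it.

1. Restore everything from the 5' end of the transcript that carries your ORF. Build it intact and with upstream ATGs mutated, which may yield more, and compare protein and RNA with your current plasmid in HCT116.
2. Meanwhile, check for cryptic splicing, which can remove the start or tag or shift the frame. The kit doesn't splice, and a short amplicon can miss it. Run RT-PCR on oligo(dT) cDNA from the vector's 5' UTR to just before the poly(A) site, alongside plasmid and no-RT controls, and sequence the products. If they're spliced, remove the sites with synonymous changes or order a recoded ORF.
3. Inspect the vector's leader. In many vectors, T7 sits downstream of the mammalian transcription start, so cells may see an upstream ATG that the kit never does. Remove any, and add a strong Kozak, since lysates can be forgiving of weak context.
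4. The protein may need downstream sequence or the cyclin as a stabilizing partner. Test the full cyclin cDNA, including its 5' UTR, with your ORF tagged as in the knock-in, which is also your best fallback construct.

Cotransfect GFP next time, because a few transfected cells can give plenty of RT-PCR product, and use a vector-specific primer to exclude endogenous cyclin RNA.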